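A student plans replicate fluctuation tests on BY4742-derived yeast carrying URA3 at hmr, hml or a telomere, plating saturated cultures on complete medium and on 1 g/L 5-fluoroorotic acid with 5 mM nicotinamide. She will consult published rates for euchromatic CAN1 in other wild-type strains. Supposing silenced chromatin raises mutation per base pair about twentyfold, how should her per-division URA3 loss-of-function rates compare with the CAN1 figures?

Nicotinamide lifts silencing on the selective plates, so resistant colonies should reflect real mutations. Could differences in reporter and strain swamp the chromatin effect? URA3 is about 0.8 kb and CAN1 about 1.8 kb, so euchromatic URA3 should be inactivated roughly two to three times less often, which works against an apparent increase. Ordinary wild-type backgrounds typically differ by only a few fold. These factors blur the exact ratio but are too small to erase a twentyfold rise.

Her URA3 rates should therefore be clearly higher, roughly five to ten times the CAN1 figures, or around one to two per million divisions against roughly two per ten million.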